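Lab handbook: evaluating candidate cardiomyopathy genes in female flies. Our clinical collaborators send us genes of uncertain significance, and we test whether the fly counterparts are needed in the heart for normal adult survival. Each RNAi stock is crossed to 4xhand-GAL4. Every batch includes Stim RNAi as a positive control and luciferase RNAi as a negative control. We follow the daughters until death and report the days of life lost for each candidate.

1. Collect females on eclosion day and record wing damage. This driver can blister wings, probably because hand is expressed in wing hearts. Keep affected flies, since discarding them may favor weak knockdown.
2. If any genotype shows damage, cut both wings off the whole assay batch that day, including controls, with matched anesthesia. This step matters most. Damaged wings may trap flies, a risk luciferase controls do not share, and they can magnify Stim or Orai deficits about 2.5-fold.
3. Maintain additional winged groups. That estimate comes from limited evidence in males, so females and new genes need their own comparison.
4. Keep up to ten flies per vial at 25 °C, scoring and transferring every three days. Use at least three independent cohorts of about 30 per genotype to reveal variability.
5. Report the wingless control median minus the wingless knockdown median. Any extra deficit among winged flies estimates the wing contribution.
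6. Confirm hits with tinC-GAL4, which spares wings, and measure contractility, because clipping leaves other noncardiac effects possible.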